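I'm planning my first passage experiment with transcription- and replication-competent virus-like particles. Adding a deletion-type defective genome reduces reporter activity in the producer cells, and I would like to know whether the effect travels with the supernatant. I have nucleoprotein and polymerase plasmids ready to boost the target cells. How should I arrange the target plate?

Leave half the targets untransfected and make them your main readout. Boosting can conceal interference, probably by supplying the machinery that defective genomes compete for. Boost the other half, put every supernatant on both, and calculate signal with the defective genome divided by signal without it for each half. Masking shows as a low ratio that rises toward one with boosting. Confirm that untransfected controls respond to supernatant dilution and clearly exceed background from producers lacking polymerase. Keep both halves, because this advice rests on Tacaribe virus and some systems need helpers.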